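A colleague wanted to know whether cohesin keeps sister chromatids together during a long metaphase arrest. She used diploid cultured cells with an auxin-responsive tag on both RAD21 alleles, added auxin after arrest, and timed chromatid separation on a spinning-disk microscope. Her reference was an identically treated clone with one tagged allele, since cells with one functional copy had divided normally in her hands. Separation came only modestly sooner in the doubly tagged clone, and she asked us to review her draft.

The reference clone may be damaged too. Cells missing an allele build cohesion from protein that stays intact, whereas this clone installs tagged subunits and then loses them. That can give roughly half the full phenotype despite the untagged allele, shrinking her difference. She should repeat the imaging with both clones, compare each with its own vehicle-treated cells, and confirm that RAD21 remains intact in those controls. The treated single-tag clone belongs among the results as a partial loss. Findings vary between laboratories, so she should measure its shift before assuming one.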